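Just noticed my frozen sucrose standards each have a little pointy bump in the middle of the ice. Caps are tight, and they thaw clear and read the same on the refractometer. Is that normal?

Yes, that's normal. The solution freezes from the outside inward, and because water expands as it freezes, the last liquid in the middle gets pushed up and sets into a little peak.

With tight caps and unchanged readings, your standards are fine to use. Just thaw them fully and invert several times before sampling, since freezing concentrates the sucrose unevenly and can leave a denser layer at the bottom.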